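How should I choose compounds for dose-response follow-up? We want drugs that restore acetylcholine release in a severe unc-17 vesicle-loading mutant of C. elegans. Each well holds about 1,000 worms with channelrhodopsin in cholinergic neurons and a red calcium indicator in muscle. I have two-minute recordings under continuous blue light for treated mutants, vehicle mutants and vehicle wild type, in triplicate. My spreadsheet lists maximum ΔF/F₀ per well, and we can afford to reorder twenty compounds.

**Best answer:** Rescore before ordering. Severe loading mutants can peak normally, probably because their muscle becomes more excitable, so ranking maxima can miss rescue. Their defect appears as earlier fatigue.

Subtract the blue-light offset, divide each ΔF trace by its own peak, and average over a late window, initially 90–120 seconds. Fix the window using controls. On that index, calculate rescue = (treated mutant − vehicle mutant)/(vehicle wild type − vehicle mutant).

Reorder compounds that reproducibly rise beyond vehicle scatter, say by three standard deviations. Check for weak or delayed peaks, which can mimic rescue. This scoring is untested, so validate it on fresh controls.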